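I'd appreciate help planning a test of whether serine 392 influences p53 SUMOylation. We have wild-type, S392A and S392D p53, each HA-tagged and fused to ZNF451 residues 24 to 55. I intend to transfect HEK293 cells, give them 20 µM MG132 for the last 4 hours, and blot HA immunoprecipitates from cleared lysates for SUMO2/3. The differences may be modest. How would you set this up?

The biggest change I'd make is to take MG132 out of the default protocol. That exact treatment reduces SUMO2/3 on the p53 fusion recovered your way, while total fusion is not significantly affected. You would be looking for modest differences in a weaker signal.

1. Check the effect in your hands, since what proteasome inhibition does is inconsistent between labs. Give wild-type transfectants drug or vehicle, and harvest each by your usual method and in hot SDS, which captures any insoluble conjugates.
2. Dilute the SDS, immunoprecipitate, and calculate SUMO2/3 divided by HA. A rise justifies MG132. A fall with your usual lysis alone means switching to hot SDS. A fall with both, or no change, means no drug.
3. Include an inactive module with four alanine replacements in each of its two SUMO-interacting motifs, and confirm it by immunoprecipitation. Mutating only one leaves modification in cells.

Then compare the three variants by that ratio across independent transfections, all handled alike and all without MG132 unless it earned its place in the pilot.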